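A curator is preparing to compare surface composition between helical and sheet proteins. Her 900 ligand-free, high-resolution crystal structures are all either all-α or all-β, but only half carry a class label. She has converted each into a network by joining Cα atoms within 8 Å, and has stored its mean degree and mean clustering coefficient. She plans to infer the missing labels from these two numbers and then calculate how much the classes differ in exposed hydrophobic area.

The 8 Å cutoff endangers her comparison. At that distance both helices and sheets form triangles, so the classes overlap and mislabelling distorts any surface difference. Near 5.5 Å, triangles survive mainly in helices, and the same averages distinguish the classes. By 5.0 Å little but backbone remains.

She should rebuild the networks from 5.0 to 8.5 Å, keeping chain neighbours and stepping finely below 6 Å. She should then fit logistic regressions on both averages, select the cutoff on training proteins, and verify it on withheld families before assigning labels.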